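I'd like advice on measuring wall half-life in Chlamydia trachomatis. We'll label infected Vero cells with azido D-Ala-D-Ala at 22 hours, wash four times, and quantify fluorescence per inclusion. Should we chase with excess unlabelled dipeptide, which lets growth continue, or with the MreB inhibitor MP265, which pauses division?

Either way, your readout is the net result of addition and subtraction, and fast processes can cancel to a flat line. Yeast researchers meet this when an acetyl tag on new histones fails to accumulate at repaired DNA, probably through rapid erasure. Inhibiting the erasers uncovers a rise. You want the subtraction rate, so continuing addition would stretch your apparent half-life.

Competition sounds sufficient, but Chlamydia keeps incorporating retained probe almost regardless. Choose MP265 at 125 µM, confirm that it prevents labelling, and keep dipeptide and vehicle as comparisons. Fix at 0, 5, 15, 30, 45 and 60 minutes, and describe the fit as loss under arrest. Lift the block in extra wells after an hour, and check at 30 and 60 minutes for label returning without fresh probe.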